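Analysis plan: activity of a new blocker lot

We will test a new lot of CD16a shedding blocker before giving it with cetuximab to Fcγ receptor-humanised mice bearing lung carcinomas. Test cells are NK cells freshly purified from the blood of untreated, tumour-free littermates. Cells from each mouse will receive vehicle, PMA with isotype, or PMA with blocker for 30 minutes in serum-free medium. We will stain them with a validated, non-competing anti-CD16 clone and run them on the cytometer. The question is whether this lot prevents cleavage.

A hasty report might excuse low CD16a in the blocker wells as an effect of the tumour environment, and so pass an inactive lot. That explanation belongs to cells taken from treated tumours, where CD16a can fall under an effective combination, probably because synthesis and internalisation also change. Such experiments need blood NK cells as their primary readout.

Our cells come from tumour-free animals and meet neither opsonised targets nor tumour cytokines. Rapid loss after PMA is predominantly cleavage, so we will read surface staining in the usual way.

1. We will gate live CD45⁺CD3⁻NK1.1⁺ singlets without using CD16 and set positivity with a fluorescence-minus-one control.
2. For each well, we will calculate 100 × CD16a⁺ NK cells / all NK cells.
3. We will confirm that PMA with isotype lowers this value relative to vehicle.
4. We will estimate rescue as the blocker value minus the isotype value, paired by mouse.

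Clear preservation will support activity. If PMA causes a loss that the lot does not prevent, we will withhold the lot.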